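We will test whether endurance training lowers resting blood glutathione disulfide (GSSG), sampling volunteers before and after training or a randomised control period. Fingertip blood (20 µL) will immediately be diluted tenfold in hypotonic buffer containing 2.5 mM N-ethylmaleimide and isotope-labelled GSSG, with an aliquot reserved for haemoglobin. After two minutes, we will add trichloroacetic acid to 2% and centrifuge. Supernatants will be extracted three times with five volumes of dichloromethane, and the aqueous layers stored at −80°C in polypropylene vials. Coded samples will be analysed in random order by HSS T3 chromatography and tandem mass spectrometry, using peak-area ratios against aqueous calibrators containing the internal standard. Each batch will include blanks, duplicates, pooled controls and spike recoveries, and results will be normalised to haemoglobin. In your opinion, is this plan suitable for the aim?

The main threat to a GSSG measurement is making GSSG during handling. Blood holds hundreds of times more reduced glutathione than disulfide, so oxidising even one percent would swamp a training effect. Acidifying haemoglobin promotes that oxidation, so we need the thiols blocked before the trichloroacetic acid arrives.

Let's check whether there is enough N-ethylmaleimide. After tenfold dilution, we have roughly 0.1 mM glutathione and roughly 0.5 mM accessible haemoglobin thiols, against a little over 2 mM reagent. That is a severalfold excess. Hypotonic lysis gives rapid access, and alkylation near neutral pH takes seconds, so two minutes should suffice. Could glutathione reductase consume GSSG in the meantime? N-ethylmaleimide inhibits that enzyme too, and the labelled GSSG is present from the start to track losses.

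Next we might worry about the extraction. GSSG is very polar and stays in the aqueous layer, while dichloromethane removes leftover N-ethylmaleimide. Removing the blocker sounds risky, but by then glutathione is already alkylated and the proteins are gone, leaving little to oxidise at −80°C. Any change in aqueous volume affects analyte and internal standard equally.

Residual acid and salts could suppress ionisation, which raises a question about aqueous calibrators. However, the HSS T3 column suits polar compounds, and the co-eluting labelled standard should experience the same suppression, preserving the ratio. We expect very roughly 0.1 micromolar GSSG after dilution, within reach of tandem mass spectrometry, and the spike recoveries and pooled controls would expose bias or drift.

Finally, training expands plasma volume, and fingertip samples can pick up tissue fluid. Either could lower GSSG per litre without changing red cell chemistry. Since most blood GSSG sits inside red cells, normalising to haemoglobin from the same lysate largely deals with both.

None of these risks survives the protocol as written, so we should go ahead as planned. I am fairly confident that it is suitable for testing whether training lowers resting blood GSSG.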